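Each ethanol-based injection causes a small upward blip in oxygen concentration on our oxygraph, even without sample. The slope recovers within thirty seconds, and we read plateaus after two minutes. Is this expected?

Yes, that's expected, and your timing is fine. Ethanol holds several times more dissolved oxygen than aqueous buffer, so each injection delivers a small dose of oxygen. The software calculates flux from the slope, which turns that little step into a brief spike or dip in the rate. Seeing it without sample fits this explanation, and a disturbance that clears in thirty seconds won't affect a plateau read at two minutes.

Just keep the blip outside the region you average. The displayed slope is smoothed over preceding data points, so if you ever increase the smoothing, check that it still recovers before your reading window. There is nothing to subtract, because you're measuring the rate after the step, and the small change in oxygen concentration doesn't matter at normal working levels.

The blip scales with injection volume and is often larger with stocks straight from the freezer, or when chamber oxygen is low. If you'd like it smaller, use stocks concentrated enough to add 1 to 2 µL per 2 mL, let them warm briefly with the caps on, and clear any air from the syringe. It only really interferes if you want the kinetics of the first few seconds or are working near zero oxygen, where the added oxygen can itself stimulate respiration.

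Ethanol's effect on the sample is a separate matter that a blank chamber can't show. Keep the cumulative amount below about 1%, and if you haven't already, do one run with matching volumes of ethanol alone. With sample present, also let the biology decide when to read, since some inhibitors, such as oligomycin in intact cells, can need longer than two minutes to reach their full effect.

I'd only investigate if the slope stopped returning to baseline or the trace stayed noisy after an injection, in which case look first for an injected bubble. Otherwise, carry on as you are.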